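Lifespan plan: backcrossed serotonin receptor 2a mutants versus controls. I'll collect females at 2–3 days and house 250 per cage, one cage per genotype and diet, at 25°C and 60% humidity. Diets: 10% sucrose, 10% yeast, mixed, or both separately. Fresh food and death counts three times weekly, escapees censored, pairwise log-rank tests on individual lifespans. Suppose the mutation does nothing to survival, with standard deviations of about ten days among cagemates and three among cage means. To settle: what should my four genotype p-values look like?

I'll trace one fly's lifespan into the p-value. She enters a cage whose food, microbes and position shift all 250 residents together. Her death is recorded to within two or three days, which adds little against a ten-day spread. If she escapes, censoring loses a little information. Then her lifespan enters the log-rank test, and her cage identity is left behind. With one cage per genotype and diet, the whole cage difference gets credited to genotype.

Is three days enough to matter? Using a comparison of means as a rough guide, the test assumes a standard error of 10 × √(2/250), or 0.9 days. The actual difference between two cages has a standard deviation of about 3 × √2, or a little over four days. The test statistic is therefore spread nearly five times too widely. A gap of 1.8 days will look significant, and cage variation alone exceeds that roughly 70% of the time.

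So I expect your p-values to pile up near zero even though the mutation does nothing. Typically about three of the four will fall below 0.05, and roughly half will be near or below 0.001, some far below. With independent cages, the chance of at least one false positive is about 99%, and the direction may flip between diets, mimicking a genotype-by-diet interaction. Reanalysis cannot separate cage from genotype within a diet. I would split each group among several independently handled cages, perhaps ten of 25 flies, and analyse cage means or fit a cage random effect.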